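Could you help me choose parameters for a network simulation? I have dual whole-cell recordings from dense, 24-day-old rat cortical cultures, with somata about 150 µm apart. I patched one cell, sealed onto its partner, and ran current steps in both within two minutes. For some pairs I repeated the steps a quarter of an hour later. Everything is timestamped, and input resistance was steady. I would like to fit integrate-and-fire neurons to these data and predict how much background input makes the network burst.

Fit the model to your late steps. A pipette's approach and seal set off a calcium wave through nearby neurons, and those that respond temporarily have thresholds a couple of millivolts lower and fire roughly a quarter more. Input resistance does not reveal this. A model built on your early steps could burst with too little input.

1. Calculate each sweep's delay from the most recent seal or approach, counting failed attempts.
2. Keep delays of 10 minutes or more. Five minutes is the minimum if data are scarce.
3. Estimate threshold and the firing-versus-current curve from those sweeps, fit your neurons, and raise the simulated input until bursts appear.
4. Resample whole pairs and refit to put an interval on that input.

Do not rescale the early sweeps by a common factor, because only some neighbors respond and the fraction varies widely. Replace pairs lacking late steps with new recordings made after a 10-minute wait. Recovery times are only roughly known, so confirm in those recordings that threshold and gain have leveled off.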